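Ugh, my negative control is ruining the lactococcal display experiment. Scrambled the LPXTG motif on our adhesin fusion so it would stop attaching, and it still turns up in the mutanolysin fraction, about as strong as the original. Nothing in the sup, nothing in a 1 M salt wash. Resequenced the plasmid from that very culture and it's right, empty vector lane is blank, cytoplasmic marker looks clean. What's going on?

Your scramble may well have worked. Mutanolysin also frees tightly bound or trapped protein, and salt disrupts only some noncovalent interactions, so this pattern doesn't establish covalent anchoring for either construct.

My best bet is that the mutant is stuck in the membrane. Scrambling LPXTG prevents sortase cleavage but leaves the hydrophobic segment and charged tail, which can hold the protein through a salt wash. It could then reach your mutanolysin fraction on membrane fragments, which a cytoplasmic marker won't reveal, or by being clipped off during digestion. Alternatively, the adhesin itself binds the wall tightly or is trapped in it.

Spin the fraction at 100,000 g for an hour and blot pellet and supernatant, with the original construct alongside and a membrane marker if you have one. If only the mutant pellets, it's probably membrane carryover, and you can add that spin to your prep. If it stays soluble, try a shorter digest with protease inhibitors to limit clipping.

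If that doesn't settle it, boil broken walls in 4% SDS for 30 minutes, wash thoroughly, then digest with mutanolysin. Covalently anchored protein survives this, so the original should remain and the mutant should disappear. Do boil them, since unanchored protein can resist a mild SDS wash.

For a better negative control, put a stop codon just before the motif, keeping your detection tag upstream. That version should appear in the medium, and if it stays on the cells, suspect the adhesin's own binding. Don't rely on the scramble as a negative in adhesion assays, since it may still be surface exposed.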